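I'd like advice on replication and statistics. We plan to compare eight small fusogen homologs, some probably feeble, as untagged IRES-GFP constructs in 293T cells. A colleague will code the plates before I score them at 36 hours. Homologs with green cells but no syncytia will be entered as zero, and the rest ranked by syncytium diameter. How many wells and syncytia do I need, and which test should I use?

Scorer bias is the usual concern with syncytia, and your coded plates take care of it.

What matters more is that your zeros would come from constructs with a built-in reporter, applied to proteins near the detection limit. An added element can push a faint activity out of view while itself giving a healthy signal. Because that error belongs to the construct, it can recur in every replicate, and extra wells would only increase your confidence in it.

In your table, weak homologs could end up tied at zero with truly inactive ones. You would undercount the family's fusogens and misdescribe the lower end of the ranking, whichever test you used.

So settle the plasmids before the numbers. A downstream IRES-GFP cassette can make a functional but weak fusogen appear inactive, even untagged and in green cells. The evidence is qualitative, and we don't know the cause. Put all eight into one backbone, untagged and alone on their transcripts, and take your primary data from those. Any zero from a reporter construct needs retesting this way before you tag anything. Run empty vector and a known fusogen, with a GFP plasmid in parallel wells.

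Then stain nuclei and F-actin, record syncytium frequency, and sample at least 30 syncytia across four wells for each active construct. Take each diameter as the mean of two measurements, and compare constructs by Kruskal-Wallis followed by Dunn's test.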